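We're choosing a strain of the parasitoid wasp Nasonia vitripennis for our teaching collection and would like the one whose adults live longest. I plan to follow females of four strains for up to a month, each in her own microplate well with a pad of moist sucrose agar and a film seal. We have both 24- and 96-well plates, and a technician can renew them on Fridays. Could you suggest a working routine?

Renew the plates every 2–3 days for all four strains, starting with the 96-well format. Sealed agar can shed enough condensation to trap small insects, so Friday-only changes might simply select the wasp that best tolerates wet walls. In fruit flies, excess water appears more dangerous than drying food. Frequent renewal helps vulnerable strains, while bigger wells fail to help and may disadvantage older adults.

Applying this to wasps is an extrapolation. Log droplets and stuck females, and try weekly renewal in parallel for the entire month. Let the most sensitive strain set everyone's interval.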